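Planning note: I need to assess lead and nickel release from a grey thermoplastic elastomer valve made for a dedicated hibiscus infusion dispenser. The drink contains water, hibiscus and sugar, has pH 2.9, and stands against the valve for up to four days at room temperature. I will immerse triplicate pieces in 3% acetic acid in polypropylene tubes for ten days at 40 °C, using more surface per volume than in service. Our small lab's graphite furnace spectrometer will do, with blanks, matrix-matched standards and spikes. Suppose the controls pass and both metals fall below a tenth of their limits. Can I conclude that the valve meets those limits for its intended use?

The conclusion holds if the test extracts at least as much metal as the drink would, and if that metal reaches the spectrometer.

Any lead or nickel would come from pigments, fillers or processing residues, and must either dissolve at the surface or move out through the elastomer. Three percent acetic acid, at about pH 2.5, is more acidic than the drink. The test also runs two and a half times as long, at a higher temperature and with more surface per volume, all of which favour release.

Hibiscus does contain organic acids and anthocyanins that bind metals more strongly than acetate does, so it could outperform the simulant on a bare metal or mineral surface. At pH 2.9, however, these ligands are largely protonated, and they enter a hydrophobic polymer less readily than small, neutral acetic acid. Their advantage would be confined mainly to exposed particles, already subjected to ten days of warm acid, and is very unlikely to overcome both the harsher conditions and a tenfold margin. The drink has no fat or alcohol to swell the elastomer, and the dedicated dispenser excludes other beverages.

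Once released, both metals remain soluble in acetic acid, and adsorption to polypropylene is slight at this pH. Neither evaporates at 40 °C. Contamination would raise the readings and show in the blanks, while furnace losses or signal suppression are covered by the matrix-matched standards and spikes. Repeated filling should deplete accessible metal, so fresh pieces are a conservative case, and any cut faces expose additional filler.

With the controls passing and both metals below a tenth of their limits, the risk of an exceedance in service is very low. The test can proceed as planned, and those results would support concluding that the valve meets the lead and nickel limits for its intended use.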